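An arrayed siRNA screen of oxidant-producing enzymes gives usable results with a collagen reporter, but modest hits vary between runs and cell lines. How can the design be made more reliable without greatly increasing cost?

Put your wells into independent repeats of a shorter list, since modest effects are easily swamped by variation in transfection, cell density and plate position.

1. Run three separate transfections in duplicate, rather than many replicate wells on one day.
2. Randomize positions between runs, avoid edge wells, and scatter six to eight non-targeting wells across each plate, alongside a positive control such as TGFBR1 siRNA if you stimulate with TGF-β.
3. Optimize reverse transfection for each line at around 10 nM, aiming for at least 70% knockdown, and include a lethal siRNA to track delivery.
4. Fix passage range, serum lot, density and timing. Use a submaximal stimulus, and add fresh ascorbate if the reporter depends on collagen secretion or deposition.
5. Measure cell number in the same wells, so that toxicity doesn't masquerade as reduced collagen.
6. Normalize log signals to each plate's negative controls and rank by effect size and consistency across runs. Avoid plate-median normalization, because a focused library may contain many true hits.
7. Retest only the best five to ten genes with three individual siRNAs, requiring two to agree, then confirm knockdown and endogenous collagen. Use CRISPR interference or rescue for ambiguous cases.

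Check target expression in each line before discarding a discordant hit, since a reproducible difference may reflect which enzymes that line uses. If NOX4 stays weak despite good knockdown, NOX1 may be covering for it. This happens only in some cell types, so check with a few wells comparing single and combined knockdowns at equal total siRNA.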